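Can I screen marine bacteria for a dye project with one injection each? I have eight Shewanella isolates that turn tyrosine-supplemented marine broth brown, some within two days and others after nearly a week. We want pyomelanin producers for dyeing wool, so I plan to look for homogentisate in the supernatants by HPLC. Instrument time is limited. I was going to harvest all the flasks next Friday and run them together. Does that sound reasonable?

Run them together, but harvest each flask when it first shows colour. Free homogentisate can nearly vanish within about half a day of that point, even though the broth keeps darkening, so Friday's harvest could make you reject good producers.

Spin out the cells promptly, add 100 µL of glacial acetic acid per mL, spin again and keep the samples at −20°C.

This timing comes from limited work on Aeromonas. Check it in one Shewanella isolate by sampling across onset at intervals of 12 h or less, and retest negatives earlier.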